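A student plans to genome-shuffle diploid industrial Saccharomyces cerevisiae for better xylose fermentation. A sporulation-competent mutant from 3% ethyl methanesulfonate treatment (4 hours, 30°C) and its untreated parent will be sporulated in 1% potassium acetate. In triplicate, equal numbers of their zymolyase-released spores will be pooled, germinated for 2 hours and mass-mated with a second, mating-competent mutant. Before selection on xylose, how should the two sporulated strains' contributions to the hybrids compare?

If I imagine this experiment failing with good-looking asci, matched spore counts and agreeing triplicates, the step I can't see is whether the counted spores are alive. The diploid survived mutagenesis and still sporulates, but its second copy of each gene hides recessive damage. Meiosis removes that protection.

How much damage would matter? Nearly a fifth of yeast genes are essential, and each unlinked heterozygous recessive lethal halves spore viability. One leaves 50%, three leave about 12% and five about 3%. Four hours in 3% EMS is severe, since about an hour is a usual dose. I would roughly expect hundreds of mutations or more, enough to make several recessive lethals plausible, along with many milder defects. Spores can still form using the mother cell's gene products, so sporulation competence doesn't reassure me. The industrial parent may have imperfect spore viability too, but the mutant carries the new damage on top of that.

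Could mating rescue these spores? Some could germinate on inherited protein and fuse with a partner that complements the defect, so I wouldn't assume their contribution is zero. But two hours is only the start of germination. They must still finish outgrowth, respond to pheromone and fuse, while competing with healthy parental spores. Rescue would have to be nearly complete to restore parity, which seems unlikely with this load.

I therefore expect the untreated parent to contribute substantially more to the hybrids, with the mutant contributing little, possibly almost nothing. The population could look successfully shuffled while lacking most of that mutant's alleles. Before pooling, I would dissect tetrads from both strains and measure hybrid yield in separate marked crosses, which also captures any rescue. If the mutant performs poorly, I would use milder mutagenesis or recover its viable segregants, check their xylose performance and mate those.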